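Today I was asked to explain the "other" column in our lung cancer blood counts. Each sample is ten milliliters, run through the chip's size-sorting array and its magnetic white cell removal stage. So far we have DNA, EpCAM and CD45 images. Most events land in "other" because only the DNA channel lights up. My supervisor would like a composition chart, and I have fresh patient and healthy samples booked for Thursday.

My first thought was to buy more lineage antibodies, but those only work if there is a cell surface. Bare nuclei have none, which also lets them slip past the magnet after sorting by size. They could be around half of all background, far more than erythroblasts.

So I need fluorescent concanavalin A to mark the nuclear envelope. Whole cells can bind some too, so before Thursday I'll titrate it against both isolated nuclei and intact cells.

After dropping tumor-marker-positive events, I'll call lectin-only events bare nuclei, CD45/CD16-only events leukocytes, and glycophorin A-only events erythroblasts. Megakaryocytes need CD41 alone, in a continuous rim, plus the right morphology. Platelet specks won't count. Anything else stays unclassified and might include EpCAM-negative tumor cells.

I'll chart counts per milliliter and shares of total background, hoping to name over nine tenths. A big shortfall sends me back to my staining and thresholds. These expectations are thinly supported, so I'll look for absent cytoplasm in brightfield and run the healthy tubes identically. I still won't know which cells lost those nuclei.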